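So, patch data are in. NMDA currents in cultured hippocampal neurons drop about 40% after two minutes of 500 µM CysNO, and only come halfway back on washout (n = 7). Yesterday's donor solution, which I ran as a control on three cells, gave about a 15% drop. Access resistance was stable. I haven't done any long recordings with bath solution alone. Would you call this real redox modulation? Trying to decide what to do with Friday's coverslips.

Possibly, but I wouldn't call it yet. Partial recovery fits thiol modification, but it also fits reversible inhibition plus NMDA current rundown, which happens even with stable access. The 15% with old donor could be rundown, residual donor or breakdown products.

On Friday, prioritise bath-only recordings with identical timing, interleaved with fresh and fully decomposed CysNO. Spent donor isn't necessarily inert, so count it as a negative control only if it matches bath alone. Aim for five or six cells each, one per coverslip. Check each solution's final pH, since leftover acid from making CysNO inhibits NMDA receptors. If rundown is substantial, use ATP and BAPTA internally, or perforated patch.

After washout, apply 2 mM DTT for two minutes in every group, because it also potentiates untreated receptors. If fresh donor inhibits beyond both other groups and DTT closes that gap, I'd call it redox modulation.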